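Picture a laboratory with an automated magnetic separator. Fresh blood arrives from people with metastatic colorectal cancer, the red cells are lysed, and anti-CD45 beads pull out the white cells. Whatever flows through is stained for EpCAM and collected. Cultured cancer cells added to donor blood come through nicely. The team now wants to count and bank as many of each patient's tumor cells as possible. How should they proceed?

Their biggest improvement is to stop removing cells on the basis of CD45. Some circulating tumor cells carry it, and one known source is leukocyte vesicles. Those cells may be sitting on the magnet. They can be a small minority or a majority, so no fixed correction will work. The cultured cells gave no warning because they started without CD45.

So bypass the beads and take the lysed blood to a sorter. Put CD3, CD14, CD16, CD19, CD20 and CD56 together in one lineage color, omitting any marker the tumor itself expresses. Give CD45 a separate color, and add EpCAM, a viability dye and a nuclear stain.

Draw generous scatter and singlet gates, because your targets may be as small as leukocytes. Take the live, nucleated cells and split them by lineage, retaining both sides. On each side select EpCAM-positive cells, using stained healthy blood and fluorescence-minus-one controls to place the boundary.

Now fill three tubes. The first gets lineage-negative cells without CD45, and the second gets lineage-negative cells with it. The third gets the lineage-positive candidates. Why keep those? Because tumor cells can display CD3, CD14 or CD16 too. Image the second and third groups to exclude doublets, and ideally compare single-cell copy-number profiles from all three with the patient's leukocytes, which should be flat. Collect extra, since sequencing often fails.

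Add the first two counts to the verified tumor cells from the third, and divide by the blood volume. Report each subset as well.

Evidence on purity is thin, so run an equal volume of healthy blood for background in every gate. Test recovery with tumor cells grown for about 16 hours across a permeable insert from leukocytes, confirming that they gain CD45 and stay lineage-negative. Finally, remember that you still miss clusters and EpCAM-negative cells, and that conventional prognostic cutoffs do not apply to this total.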